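Four plasmids share one transfection tube, yet many cells that glow for one fail to show all four. The reason is unknown, and an experiment sized from that single colour ends up short of fully expressing cells.

In the developing brain, small tracer injections consistently miss the earliest-born neurons projecting out of the cortex, so adding brains only repeats their misclassification. Both errors come from assuming complete coverage.

**Exercise**

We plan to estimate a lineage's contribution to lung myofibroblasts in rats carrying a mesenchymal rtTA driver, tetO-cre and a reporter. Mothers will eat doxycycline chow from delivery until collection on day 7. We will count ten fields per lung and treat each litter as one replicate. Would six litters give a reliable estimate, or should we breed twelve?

**Solution**

Replication narrows scatter, but it cannot recover members that a method misses in every animal. Like the single colour, medicated food is being taken as a guarantee, and like the untraced neurons, unlabelled descendants would be credited elsewhere. Twelve litters might just give a more precise underestimate.

Newborn mice reportedly label poorly on maternal chow alone, probably from insufficient drug in milk. Support for this is limited, and rats need their own test.

Settle dosing first. Pilot chow alone against the mouse protocol, in which each pup receives 100 mg/kg doxycycline intraperitoneally at birth and the mother then stays on 625 mg/kg chow. Check tolerance, and score the labelled fraction of driver-expressing cells. Once a regimen gives high coverage, use its between-litter variation to choose the number of litters.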